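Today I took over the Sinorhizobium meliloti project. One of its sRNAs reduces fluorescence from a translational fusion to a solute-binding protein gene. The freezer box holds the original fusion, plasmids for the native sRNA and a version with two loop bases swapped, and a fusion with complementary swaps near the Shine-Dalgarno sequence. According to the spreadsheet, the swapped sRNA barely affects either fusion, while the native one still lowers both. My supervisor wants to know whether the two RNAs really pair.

A single stretch of an sRNA can have two landing places on one mRNA. Swapping its bases spoils both, whereas the fusion in this box restores only one. That could explain both oddities in the spreadsheet: the swapped sRNA lacks a contact it needs, and the native sRNA retains one. I can't answer no on these data.

First comes the part everything else depends on, which is finding all the places that loop could bind. I'll use a window of 10–15 bases around the swap and go from the transcript's start into the early coding sequence, counting wobble pairs. Then I'll blank out the favored site, repeat the prediction and read through a printout myself. A short match well upstream stays on my list.

Assuming one turns up, I'll draw its duplex separately from the first and mark the bases opposite the swap in each. My edits have to restore pairing while leaving the Shine-Dalgarno core, start codon and predicted fold alone. I'd need just two new fusions, one edited at the new site and one at both, with four changed bases in all.

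I'll then grow all four fusions side by side with empty vector, native sRNA or swapped sRNA. Since edits may change brightness by themselves, each fusion gets its own ratio of empty-vector fluorescence to fluorescence with sRNA.

What would convince me? If the double alone is well repressed by the swapped sRNA and ignores the native one, both sites contribute. If each single responds to both, either site probably suffices, though the spreadsheet makes that less likely. I'll follow a switch with gel shifts of the double-mutant RNA against each sRNA. I won't claim two molecules bind at once without measuring stoichiometry.

There is little precedent for needing both repairs, so I shouldn't count on it. If the search is empty or the double fails, I'll turn to misfolding, an incorrect prediction or indirect control.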